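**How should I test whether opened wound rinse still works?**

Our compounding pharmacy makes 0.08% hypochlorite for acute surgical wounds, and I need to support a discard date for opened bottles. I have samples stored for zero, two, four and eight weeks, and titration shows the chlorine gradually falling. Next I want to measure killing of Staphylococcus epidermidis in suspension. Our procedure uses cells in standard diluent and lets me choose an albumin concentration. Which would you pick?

**Best answer**

Log reductions for dilute chlorine depend more on which organic substances are present than on how much protein there is. Wound exudate carries protein fragments that probably mop up chlorine more easily than whole albumin. With low albumin alone, a faded bottle could pass despite being ineffective in exudate. With high albumin plus erythrocytes, even fresh rinse could fail.

So pick 3 g/L albumin, but swap your diluent for sterile broth made from casein peptone (15 g/L), soy peptone (5 g/L) and sodium chloride (5 g/L), at pH 7.2. Give 100 µL of cells in broth two minutes with 100 µL of albumin, then add 800 µL of rinse. You end up with 2 g/L peptone and 0.3 g/L albumin. Stop separate tubes with neutralizer at 1, 5 and 15 minutes, and compare bottle ages under this load. Include clean and dirty tubes for reference.

This approximates tenfold-diluted acute exudate, on slim evidence. Before fixing a date, try a bottle that kills only partly, with filtered acute exudate replacing the albumin and the cells back in standard diluent.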